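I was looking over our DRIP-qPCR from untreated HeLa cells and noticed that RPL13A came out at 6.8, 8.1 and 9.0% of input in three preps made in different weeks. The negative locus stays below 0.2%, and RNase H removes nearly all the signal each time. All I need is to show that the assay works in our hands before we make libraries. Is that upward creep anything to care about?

No, that's ordinary variation between preps, and your assay works. Recovery of 7 to 9% at RPL13A is in the expected range, you have over 30-fold enrichment above the negative locus, and the signal is RNase H sensitive. Three values will land in ascending order by chance one time in six.

Go ahead with the libraries. Keep a little of each IP so you can confirm by qPCR that the enrichment survives library amplification before you pay for sequencing.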